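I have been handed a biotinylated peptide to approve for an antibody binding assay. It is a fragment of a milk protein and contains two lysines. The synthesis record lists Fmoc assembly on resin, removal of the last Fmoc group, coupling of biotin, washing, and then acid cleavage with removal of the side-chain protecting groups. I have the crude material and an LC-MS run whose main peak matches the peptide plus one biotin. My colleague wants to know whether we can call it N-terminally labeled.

A hasty result can get the site wrong, because intact mass counts labels without locating them. That matters when a reagent meets an unprotected protein in solution. Even 2-pyridinecarboxaldehydes, which favor the N-terminus, can leave persistent adducts elsewhere on some proteins, and the intended adduct can come off. With such a sample I would screen several reagents, compare spectra before and after dialysis, and map any doubtful product.

What was available to react here, though? The biotin went on while the reactive side chains, including both lysines, were still protected. The only free amine was the N-terminus, and excess reagent was washed away before the others were uncovered. The linkage is an ordinary amide, which will not reverse in assay buffer. The order of synthesis fixes the site, so the usual quality checks are enough.

1. I will recalculate the expected mass, adding about 226.08 Da for biotin to the peptide's monoisotopic mass, and confirm the match.
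2. I will inspect the smaller peaks for unlabeled peptide, missing residues, leftover protecting groups and oxidation.
3. I will purify the main product by reversed-phase HPLC and pool the clean fractions with the correct mass.
4. I will run the pool on an analytical column and calculate purity as the product's peak area divided by the total peptide peak area at 214 nm, then compare that with the assay's requirement.
5. I will freeze-dry the pool in aliquots, store them frozen, and file the chromatogram and spectrum with the synthesis record.

If mass and purity pass, I will release it as N-terminally biotinylated. It needs no reagent screen or site mapping.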